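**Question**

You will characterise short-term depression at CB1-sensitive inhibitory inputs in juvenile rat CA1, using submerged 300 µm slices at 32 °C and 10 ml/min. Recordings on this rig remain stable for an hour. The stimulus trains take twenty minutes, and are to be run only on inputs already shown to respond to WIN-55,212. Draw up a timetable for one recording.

**Model answer**

Rundown is the obvious concern, but an hour of stability leaves ample room for the trains. The difficulty is that an entry test acts on the very property to be studied. If the test substance is fat-soluble, time spent reaching its full effect can cost far more time in clearance, probably because the tissue retains it. A standard ten-minute WIN application would leave release probability low during the trains, which could distort the short-term depression being measured.

The timetable should therefore use a brief, submaximal exposure, which suffices for selection and can reverse at this flow. Minutes 0–5 provide the baseline, with one stimulus every ten seconds. Minutes 5–7 are for 1 µM WIN, which reduces sensitive inputs by about 40% on average. Minutes 7–12 are a wash with no antagonist. The trains occupy roughly minutes 12–32, provided that the mean amplitude has stably regained its baseline range. Otherwise, the spare time goes to further washing, and inputs that stay depressed are rejected.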